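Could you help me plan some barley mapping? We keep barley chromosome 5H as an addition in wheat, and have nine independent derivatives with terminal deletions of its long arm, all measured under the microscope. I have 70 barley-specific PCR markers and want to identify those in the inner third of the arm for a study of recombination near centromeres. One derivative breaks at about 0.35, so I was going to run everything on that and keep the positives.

True terminal deletions form a nested series, so anything retained by a short arm must also be retained by every longer one. That lets you catch what microscopy can miss, namely a small distal fragment reattached to a broken chromosome. If your 0.35 line has one, its positives will include markers from far outside your region. Most lines are probably clean, but you need the panel to check yours.

Confirm the arm assignments using wheat alone, the intact addition and the telosomic additions. Then score all nine derivatives, making sure to get good data from the one broken just beyond 0.35.

Tabulate markers against lines and rearrange the lines to minimize violations of nesting, even if this contradicts the measured lengths. Accept a marker only when the boundary line and all less deleted lines carry it.

Retest isolated conflicts. If several markers appear in the boundary line but are missing from longer arms, bin them separately as a probable fragment and position them using the other derivatives. Finally, compare your accepted set with the barley assembly.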